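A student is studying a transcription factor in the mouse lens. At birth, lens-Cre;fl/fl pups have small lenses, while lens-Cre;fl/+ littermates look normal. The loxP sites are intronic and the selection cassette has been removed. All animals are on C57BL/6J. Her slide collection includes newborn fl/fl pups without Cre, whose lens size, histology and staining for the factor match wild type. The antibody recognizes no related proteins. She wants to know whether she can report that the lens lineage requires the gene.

**1. The newborn fl/fl pups without Cre have normal lenses and normal protein. Why does that matter?**

Her mutants differ from their littermates in two ways. They have lost both copies of the gene where Cre acted, and they carry two engineered copies everywhere else. When loxP insertions impair a gene, the second difference alone can produce the entire phenotype. This can happen even with intronic sites, no cassette and no significant change by qPCR, so it is a concern for any new allele or untested tissue.

Her slides settle that concern. Two engineered copies support normal protein and anatomy in the same tissue, at the same age and on the same background as her experiment. Because the antibody is specific, a paralog cannot be supplying the signal.

**2. How should she analyze the experiment?**

She should go ahead with the usual comparison of Cre;fl/fl and Cre;fl/+, which controls for effects of the driver. First, she codes the slides so that she is blind to genotype. Next, she measures the lens in matched central sections from several litters. She averages the two eyes, since the pup is the experimental unit, and estimates the difference between genotypes with a confidence interval, allowing for litter. She then stains the mutants to confirm that the protein is lost from the lens. Finally, she maps recombination with a Cre reporter, because some lens drivers also act in neighboring surface ectoderm. No further breeding is needed to test the allele itself.

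**3. What can she conclude?**

The small lens depends on Cre, which supports a requirement for the gene in the recombined lineage. If the reporter labels only the lens, she can name the lens. If it also labels the corneal epithelium, her description of the lineage should include that tissue. The Cre-negative sections belong in the figure alongside the main comparison.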